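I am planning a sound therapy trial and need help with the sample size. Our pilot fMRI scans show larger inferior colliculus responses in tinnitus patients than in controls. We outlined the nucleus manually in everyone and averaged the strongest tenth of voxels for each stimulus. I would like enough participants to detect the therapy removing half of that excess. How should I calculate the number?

First check the excess, because it could disappear under another outline. Boundaries appear to matter more than voxel selection and can affect patients disproportionately, although evidence is limited.

Reanalyze the pilot with group-blind manual masks and a common template. Within each, take the top 10% both per stimulus and by one omnibus F-test. Holding selection constant, compare manual-minus-template amplitudes between groups.

If the excess keeps its direction and rough size across outlines, use half of it in your power calculation. Otherwise, treat the target as method-dependent and calculate sample sizes under both outlines before committing. Neither is known to be more accurate.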